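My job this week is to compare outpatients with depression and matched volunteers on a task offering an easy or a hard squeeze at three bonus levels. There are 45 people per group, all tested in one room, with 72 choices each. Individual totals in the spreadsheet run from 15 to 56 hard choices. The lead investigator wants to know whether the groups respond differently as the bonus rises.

Pooled comparisons can mislead when people who always choose hard are concentrated among patients, inflating low-bonus effort and obscuring a high-bonus deficit. That happens in some samples and not others, so individual totals are worth checking. Ours span 15 to 56 out of 72, meaning everybody used both options and there is nobody to set aside.

I'll fit the usual mixed logistic regression to everyone, using group, bonus, their interaction, age, sex, and participant intercepts and slopes. Then I'll report group contrasts with confidence intervals at each bonus and for highest minus lowest.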